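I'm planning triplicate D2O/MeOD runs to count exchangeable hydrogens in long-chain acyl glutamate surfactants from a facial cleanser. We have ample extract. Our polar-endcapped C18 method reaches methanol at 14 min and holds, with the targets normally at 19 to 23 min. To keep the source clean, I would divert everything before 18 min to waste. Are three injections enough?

With ample extract, you can inject more to offset the weaker signals in deuterated eluents. But every replicate would inherit a cut-off chosen in another solvent, for peaks eluting at fixed composition. Such peaks can respond strongly to solvent changes that a gradient probably masks, for reasons not yet established.

If yours advance past the valve switch, you will get three concordant blanks, with no earlier data to search. Surfactants with a polar head and long apolar tail can elute up to about 10 min earlier in D2O/MeOD, sharpening near the gradient's end. This is known from another column, so it needs checking on yours.

Send flow to the source by 12 min, and acquire and match from then until beyond 23 min. Run an acyl glutamate standard in both eluents, checking 14 to 17 min first. Once you have located it and confirmed its fragments, three injections are a sensible start.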